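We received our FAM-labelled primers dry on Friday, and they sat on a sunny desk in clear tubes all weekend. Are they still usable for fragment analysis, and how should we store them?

Yes, they are very probably usable. Dry oligos easily tolerate a weekend at room temperature, so the only real concern is that sunlight has bleached some of the FAM. A bleached primer generally still amplifies, which means you might get weaker peaks, but the fragment sizes should be unchanged.

Spin the tubes before opening, then dissolve to 100 µM in TE or low-EDTA TE at pH 8.0, using 10 µL per nmol. Buffer is better than water, which is often slightly acidic and less suitable for long storage. Leave them for 10 to 15 minutes in the dark, vortex and spin again. Keep the stock at -20 °C in amber tubes or a light-tight box, where it should last at least a year. Make 10 µM working aliquots small enough that each is thawed only a few times. The one in use can stay at 4 °C in foil for a couple of weeks.

Before committing a full plate, amplify two or three reliable samples and a no-template control, alongside an older batch of the labelled primer if you have one. Check the products on agarose, then run them on the capillary instrument at your usual dilution and at a few times that concentration. You need the capillary run because a stained gel shows the DNA whether or not the label has survived.

If the peaks are well above background and on scale, carry on. If they are a little low, dilute the product less or lengthen the injection. A strong gel band with very weak FAM peaks and a normal size standard points to bleaching, and that is when I'd reorder. If there is no band, troubleshoot the PCR first.

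For community fingerprinting, use the same primer batch throughout the study, since weaker signal can push minor peaks below your threshold. Keep the labelled PCR products and prepared plates covered too, as they are just as sensitive to light.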